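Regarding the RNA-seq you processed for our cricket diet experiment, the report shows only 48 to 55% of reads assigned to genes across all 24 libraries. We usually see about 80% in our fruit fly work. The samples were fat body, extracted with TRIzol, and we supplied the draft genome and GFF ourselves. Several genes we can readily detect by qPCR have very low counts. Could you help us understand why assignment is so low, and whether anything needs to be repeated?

The likeliest cause is the draft annotation, and you probably won't need to repeat any bench work. Draft GFFs often miss genes, exons and UTRs, so reads align but go uncounted. Similar rates across all 24 libraries fit this, and 80% reflects the fly's exceptional annotation.

The quickest check is to read the alignment and counting summaries, then view your qPCR genes in IGV. Many "no feature" reads, with coverage beyond the annotated exons, would confirm it. The fix is to extend the models with StringTie or BRAKER using all libraries, then recount. We should also confirm our strandedness setting and that the GFF's feature names were read correctly.

If multimapping dominates, suspect duplicate haplotypes in the draft or residual rRNA. Alleles assembled as separate genes show up as many duplicated BUSCOs with about half the usual genomic read depth, and can enter when even clean contigs are scaffolded with a redundant assembly. Purging the draft, or using Salmon with counts summed across duplicate copies, handles this, and SortMeRNA measures rRNA. If many reads are unmapped, genes may be missing from the assembly, and a Trinity transcriptome is the fallback. Even coverage across introns and intergenic regions would instead suggest DNA carryover from TRIzol.

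Bear in mind that qPCR readily detects scarce transcripts, so genes with Ct values near 30 may truly have few reads.

Please send us those gene IDs, primers and Ct values. Only heavy DNA or rRNA contamination would justify new libraries. Otherwise, roughly 10 to 20 million assigned reads each is usually adequate for comparing diets.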